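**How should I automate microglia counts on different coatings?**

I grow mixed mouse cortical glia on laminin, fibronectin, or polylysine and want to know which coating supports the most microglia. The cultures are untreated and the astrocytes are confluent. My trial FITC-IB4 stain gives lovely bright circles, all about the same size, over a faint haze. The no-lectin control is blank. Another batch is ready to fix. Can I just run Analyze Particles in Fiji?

You are seeing only circles in untreated cultures, where I would expect plenty of branched microglia as well. They may be in that haze. IB4 can stain round, activated cells intensely while leaving ramified ones about as dim as astrocytes. If half your microglia are branched, you could miss up to half, and the winning coating might just be the one that rounds them most. A lower threshold would pull in the haze too, and your blank control says nothing about undetected cells.

Use Iba1 for the totals in your next batch:

1. Give the coverslips 25 minutes in 4% paraformaldehyde, permeabilize in 0.1% Triton X-100, and block with 2% donkey serum for two hours. Handle sister cultures from all coatings together.
2. Leave them in rabbit anti-Iba1 at 4°C overnight. Try 1:800, adjusting until slender processes are visible.
3. Add Cy3 or Cy5 secondary for an hour, a nuclear dye, and your lectin in a buffer with calcium.
4. Capture at least ten random fields per culture at identical settings. Keep FITC off while choosing them.
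5. Count every Iba1-positive body with a nucleus, however it looks in FITC. That number per area answers your question.
6. Now use Analyze Particles for the bright circles. Tune size and intensity cutoffs against blinded manual counts, then leave them alone.
7. Divide the circles that are also Iba1-positive by the Iba1 total, and report this alongside density. Add MHC II or IL-6 before calling it activation.

This behavior is known from qualitative observations in rat cultures, so test it in yours. Mark cells using FITC only, switch on Iba1, and work out what percentage you found, separately for round and branched cells. If the two stains agree on every coating, you can go back to lectin alone.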